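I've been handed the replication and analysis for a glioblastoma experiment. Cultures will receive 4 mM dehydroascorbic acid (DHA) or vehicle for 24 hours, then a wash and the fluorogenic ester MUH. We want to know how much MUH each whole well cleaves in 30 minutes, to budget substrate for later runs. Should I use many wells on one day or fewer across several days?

An enzyme readout from treated cells gives me pause, since treatment can change each cell's output, and replication never removes such a bias. With DHA, glioblastoma cultures can keep nearly their full MUH signal while protein staining falls by up to half, possibly because the remaining cells are more active.

But that misleads only when fluorescence is translated into cell number. Our quantity is cleavage per well. Half as many cells working twice as fast would consume the same substrate, and an unchanged reading would be the correct answer.

So I'll use MUH alone, with triplicate wells on three separate days to capture variation between cultures. I'll add 100 µg/mL, incubate at 37 °C, and read at 355 nm excitation and 460 nm emission. After subtracting blanks and converting fluorescence to amount cleaved with a 4-methylumbelliferone standard curve, I'll treat each day's mean as one replicate and report activity per well.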